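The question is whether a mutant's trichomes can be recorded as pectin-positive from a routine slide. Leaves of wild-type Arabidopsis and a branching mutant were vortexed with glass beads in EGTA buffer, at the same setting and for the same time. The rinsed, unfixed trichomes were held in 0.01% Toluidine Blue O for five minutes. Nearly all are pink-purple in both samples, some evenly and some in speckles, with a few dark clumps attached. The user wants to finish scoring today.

Score the slides as they are. Five minutes is too short when trichomes have been released by gentle magnetic stirring, because most then stay faint and need about an hour, probably owing to their being less damaged. These samples were vortexed, and vortexed trichomes ordinarily stain within five minutes. Both received the same treatment and have taken up the dye, so there is no reason to repeat them with a longer incubation.

Under brightfield, assign each whole trichome in the aqueous mount to pink-purple, blue-green, mixed or faint/unstained. Divide each tally by the total number examined, keeping the occasional pale cell in that total. Speckled and uniform pink-purple both count as evidence of acidic pectin, so the mutant can be recorded as positive.

Leave the attached clumps out of the scoring. They are probably pectin-rich scraps of leaf, and a sucrose gradient to remove them is unnecessary for this purpose. A lack of blue-green does not rule out a little lignin, so use a permanganate-based stain if you need to know about that.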